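Function does not always decline steadily as parts are taken away, since an incomplete system can get in its own way.

Immunologists can meet this when removing T cells from infected mice. Loss of either the CD4 or the CD8 group can reduce survival, while loss of both leaves it near normal. Nobody knows why, but the group that remains may injure tissue. Generally put, a small removal need not predict a large one.

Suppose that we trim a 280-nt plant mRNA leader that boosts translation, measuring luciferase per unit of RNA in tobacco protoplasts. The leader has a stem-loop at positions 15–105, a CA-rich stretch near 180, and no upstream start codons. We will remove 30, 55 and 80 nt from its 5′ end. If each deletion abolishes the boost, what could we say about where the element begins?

All three constructs retain an incomplete structure, which could inhibit whatever lies beside it. They resemble the singly depleted mice, with the orphaned stem arm in place of the remaining cells. That arm might pair with downstream sequence, leading us to put the start about 100 nt too early. Recovery after deeper cutting can occur in an RNA stability element, but in a plant leader it is only a suspicion.

We could say only that these truncations fail. Successive failures do not prove that the missing RNA is needed. To settle it:

1. Delete the entire stem-loop. Its edge is less definite than a cell type, so remove 110, 118 and 125 nt.
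2. Assay these beside full-length and no-element controls.
3. Keep trimming until deeper cuts, including one past the next domain, remain inactive.
4. Place the start according to the shortest reproducibly active leader, accepting the original boundary only if activity never returns.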